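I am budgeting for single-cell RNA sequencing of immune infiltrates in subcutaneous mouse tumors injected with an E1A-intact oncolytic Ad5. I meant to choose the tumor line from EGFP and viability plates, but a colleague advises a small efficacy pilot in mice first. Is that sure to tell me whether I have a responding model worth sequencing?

Yes, it directly tests whether your tumors respond to that regimen, which plates cannot do. It cannot promise that a new line will respond, and whether it outperforms other ways of choosing has not been examined.

Going by plates alone, you would throw out B16. With ZD55, it gives essentially no fluorescence or killing at 1,000 plaque-forming units (PFU) per cell. Yet E1A appears, surface MHC I and CD80 rise, and injected subcutaneous tumors respond strongly, with CD8 T cells required. If that is your exact system, skip the pilot.

Otherwise, budget for some immunocompetent mice. Start when tumors are around 80 mm³, and give five daily intratumoral doses of 7.5 × 10^8 PFU in 50 μL, with a vehicle arm for comparison. You won't learn which cells the virus enters. An E1A blot can catch unnoticed entry in culture, but it isn't an established stand-in for efficacy.

Spend the sequencing money on a line that responds in the mice, green or not.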